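Check for myeloid cells before counting NK1.1-positive cells as NK cells

In spinal cord from symptomatic SOD1-G93A mice, a larger fraction of microglia stain for NK1.1 by flow cytometry than in wildtype littermates. CD45-high F4/80+ myeloid cells that stain for NK1.1 are also more frequent. This happens with at least one antibody panel, despite Fc block and viability staining. Results differ between labs, so check it in your own tissue.

The usual approach counts CD45+CD3−NK1.1+ events as NK cells. That gate does not exclude myeloid cells, so you risk reading their staining as NK cell recruitment. A larger gate alone does not establish an increase in NK cells, or even in lymphoid cells. However, myeloid staining can rise without significantly enlarging the gate's share of CD45+ cells, and whether it explains any apparent NK cell increase is unproven.

One possibility is that the myeloid cells make NK1.1 themselves, as microglia in these mice reportedly upregulate its gene, Klrb1c. This explanation is unproven, and the signal could instead be background from autofluorescence or nonspecific antibody binding. Either way, these cells do not belong in an NK count.

By default, use a viability dye and Fc block, and stain for CX3CR1, CD11b and F4/80 alongside CD45, CD3 and NK1.1. Read NK1.1 separately in microglia (CD45-intermediate CX3CR1+), other myeloid cells (CD45-high F4/80+) and lymphoid cells. Do not exclude cells on CD11b alone, because mature NK cells also express it. Confirm NK cells with NKp46 or CD49b. This is a workable approach, though not known to give better counts than the usual gate.

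To check your count, backgate single, live CD45+CD3−NK1.1+ events from diseased and control mice onto CD45, CX3CR1 and F4/80. Include NK1.1 fluorescence-minus-one and matched isotype tubes to show each population's background, with spleen as a positive control. If few events are myeloid in both groups, this problem is not distorting your count. If many are myeloid in either group, first try excluding them and recounting, whether or not they stain above background.

The increased myeloid staining is known in spinal cord at about 140 days on a C57BL/6J background. At other ages, or in other tissues or models, run the same check before trusting the gate. Report an NK cell increase only if it remains after myeloid exclusion and a second NK marker confirms it.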